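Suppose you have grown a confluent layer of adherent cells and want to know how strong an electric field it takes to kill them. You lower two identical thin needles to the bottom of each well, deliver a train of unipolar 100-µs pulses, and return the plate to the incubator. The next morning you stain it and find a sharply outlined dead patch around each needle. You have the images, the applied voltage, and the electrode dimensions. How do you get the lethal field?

Begin by repeating the exposure with a wider cathode and staining at 2–4 hours. You are going to equate the threshold with the simulated field at the lesion border, and your first plate may have both the field and the border wrong, however sharp it looks.

Lethal trains of pulses around 100 µs or longer can coat a thin cathode with gas. Bubbles insulate, redirecting current at both needles in ways your simulation ignores. Voltage lost across them tends to inflate the answer, but local errors can go either way, and their size is unknown.

Overnight, dead cells also detach and survivors move in. Because the field near a needle falls roughly as 1/r, losing a fifth of the radius adds about a quarter to the threshold.

So start with a 1.2-mm cathode and a 0.5-mm anode, with centers 2.2 mm apart. The wider cathode has a lower surface field. Simulate those electrodes, your well, and your liquid depth at 1 V, and read the field about 5 µm above the bottom. Pulse in well-buffered medium, say with 25 mM HEPES, at a voltage that puts the border 0.3–1 mm from the electrode. Stain with propidium at 2–4 hours, since staining within minutes counts cells that would reseal.

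Measure r from the anode center to the border, perpendicular to the line joining the needles. Avoid the cathode, where cells may peel. The threshold is V × e(r), the applied voltage times the simulated field per volt. Confirm that a second voltage moves the border but preserves the threshold, and check heating with a thermochromic sheet under the tips.

Results from other labs are mixed, and the bubble remedy has only pilot support, so this may not hold everywhere. Watch your strongest train for gas. For a new line, stain separate wells at times up to 24 hours, longer if death is slow, and use the time of the largest lesion after resealing. Your number applies only to that pulse duration, count, and rate, and needs separate validation in tissue.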